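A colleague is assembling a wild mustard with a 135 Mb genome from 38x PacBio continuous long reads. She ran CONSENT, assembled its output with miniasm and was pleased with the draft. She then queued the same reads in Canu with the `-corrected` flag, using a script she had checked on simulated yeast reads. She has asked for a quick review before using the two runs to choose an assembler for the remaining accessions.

The Canu job should be restarted from raw reads with its own correction enabled. At this genome size, substituting CONSENT can reduce NGA50 by a factor of roughly ten to thirty and leave about a third of the sequence missing. She could end up rejecting Canu because of its input, and parameter tuning should wait until the raw-read run is done.

Her good miniasm draft offers no reassurance, because the same reads can suit miniasm and fail in Canu. Nor does the yeast check, since small genomes can conceal the damage and simulations can reverse the assemblers' ranking.

She should also run miniasm on raw reads and then polish, as prior correction sometimes fragments its assemblies too.

Real-read evidence for this incompatibility is limited, so the mustard data should settle the choice. For all three pipelines, she should compare total length and length in contigs over 50 kb with 135 Mb, check base accuracy, and obtain NGA50 and misassemblies if a suitable reference exists. Miniasm may still prove best.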